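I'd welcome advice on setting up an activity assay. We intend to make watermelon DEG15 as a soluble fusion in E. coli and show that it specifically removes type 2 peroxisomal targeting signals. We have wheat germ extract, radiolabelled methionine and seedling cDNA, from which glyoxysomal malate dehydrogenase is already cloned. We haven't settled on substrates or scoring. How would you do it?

You are choosing the test that will define success. To demonstrate a special ability, it must be one that ordinary activity fails, or both will give the same answer.

Your existing clone falls short there. Its product has a junction so readily cleaved that an unrelated protease, or DEG15 digesting indiscriminately, makes the mature form. You could claim specificity without having any.

Keep malate dehydrogenase just to show proteolysis, and clone thiolase and glyoxysomal citrate synthase to decide the matter. Combine 10 µL of each translated precursor with 10 µL of fresh enzyme at 30°C, sampling at three hours and overnight. Include 2 mM calcium plus calmodulin, though soluble bacterial enzyme may fail regardless and these conditions remain unvalidated. Score success only when both give sharp mature-sized products that buffer and inactive enzyme do not.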